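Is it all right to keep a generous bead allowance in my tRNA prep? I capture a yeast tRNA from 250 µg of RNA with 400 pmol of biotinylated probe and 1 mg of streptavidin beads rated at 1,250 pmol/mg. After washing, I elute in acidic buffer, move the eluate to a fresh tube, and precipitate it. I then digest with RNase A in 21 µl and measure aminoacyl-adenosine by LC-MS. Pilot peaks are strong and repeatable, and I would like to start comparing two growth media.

Yes, keep your 1 mg. Spare bead capacity becomes a concern when RNase has to work directly on the pellet in a small volume, where excess beads can sharply reduce the product recovered. Your RNA is eluted and moved to another tube before it meets the enzyme. There are no beads in the digest to hinder the reaction or hold on to its product, so that concern gives you no reason to alter a working prep.

Run the comparison as planned:

1. Prepare RNA from at least three independent cultures per medium, keeping it cold and acidic to preserve the aminoacyl linkage. Process samples from both media side by side.
2. Hybridize 250 µg of each with 400 pmol of probe under your pilot conditions. Equal input matters because peak size need not scale in proportion to RNA.
3. Capture on 1 mg of beads and wash as before.
4. Elute with the same time and temperature for every tube. Transfer the clear eluate, precipitate it, and dissolve the RNA in 10 µl of your acidic buffer.
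5. Mix in 11 µl of RNase A at 1.5 U/µl in 200 mM sodium acetate. After ten minutes at room temperature, stop the reaction with 2.2 µl of 50% trichloroacetic acid.
6. Centrifuge, note the supernatant volume, and withdraw the same aliquot from each sample. Spike it with a constant amount of a standard such as leucine-enkephalin, and run the LC-MS.
7. Add the 2′ and 3′ peak areas together, divide by the standard's area, and multiply by the ratio of total supernatant to aliquot volume.

Carry along one tube without RNase and one with an unrelated probe, neither of which should yield product. Then compare the normalized values between media, treating each culture as one replicate.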